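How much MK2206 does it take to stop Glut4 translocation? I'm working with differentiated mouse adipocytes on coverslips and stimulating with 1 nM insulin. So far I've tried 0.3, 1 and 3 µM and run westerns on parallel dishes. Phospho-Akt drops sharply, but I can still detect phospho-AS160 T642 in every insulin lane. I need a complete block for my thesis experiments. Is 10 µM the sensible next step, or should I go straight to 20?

You may have passed the dose you need. At 1 nM insulin, about 1 µM can hold surface Glut4 at basal even though T642 is only partly dephosphorylated. A leftover band need not represent any leftover translocation, so dosing to remove it tends to overshoot.

Switching proxies won't solve this. Akt S473/474 phosphorylation can drop by roughly 80% with translocation intact, and glucose uptake includes Glut1. Look at Glut4 directly:

1. Introduce HA-Glut4-GFP into two sets of cells, adding MK2206-resistant Akt2-W80A to one. Keep expression around endogenous levels.
2. Decide what counts as blocked. A residual response of 5–10% is reasonable if your noise allows it.
3. Starve the cells of serum for two hours, then pretreat for 60 minutes with vehicle or half-log doses between 0.01 and 10 µM. Include the low end, as half-maximal inhibition is expected below 0.1 µM.
4. Incubate paired coverslips with and without 1 nM insulin for 30 minutes.
5. Stain for HA with membranes intact. Quantify HA/GFP after background subtraction in around 50 cells per condition, across at least three independent runs.
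6. Work out (drug with insulin − drug without insulin) / (vehicle with insulin − vehicle without insulin). Pick the lowest dose that meets your criterion. Your westerns confirm drug engagement, and need no T642 cutoff.
7. Show that W80A cells respond normally at this dose, across an insulin dose-response, and that the mutant alone doesn't alter the response. That is your evidence that the block runs through Akt.

If rescue fails above 1 µM, where resistance isn't established, suspect off-target effects or inhibition of W80A itself. Don't assume it resists ATP-competitive inhibitors, either.

Not every lab gets the same result, and these numbers come from one cell line, so keep the parallel westerns to see whether the readouts separate for you. Different cells, stronger insulin, briefer pretreatment or another Akt output will need a fresh titration.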